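Can a cell disappear from a count without leaving the tissue? In cultured inner ear, heavy cisplatin exposure nearly abolishes the hair cell marker MYO7A, probably by blocking protein synthesis. Actin bundles and intact nuclei show that the cells remain. Any label that depends on a cell's health can confuse sickness with absence.

**Worked case**

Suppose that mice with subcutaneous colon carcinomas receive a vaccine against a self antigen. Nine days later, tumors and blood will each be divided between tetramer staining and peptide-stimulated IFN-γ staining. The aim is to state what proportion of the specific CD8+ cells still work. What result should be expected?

Here too, cells from a hostile setting must display something to be counted, and those that cannot will be presumed absent. With tetramer in place of MYO7A, the total would be too small and the working proportion too large. This can happen in vaccinated mouse melanoma, probably through low receptor density or affinity. For colon tumors it is only a suspicion, and high-affinity or long-exhausted cells may give the opposite ordering.

No structural count can settle specificity, so compare the assays. Stimulate with 1 µg/mL peptide for five hours, subtract background, and divide the tetramer frequency by the IFN-γ frequency. A value below one in tumor but near one in blood would suggest that detection failure outweighs cytokine loss. Do not report the inverse as a functional fraction. Measure impairment through tenfold peptide titration, cytokine per responding cell and degranulation.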